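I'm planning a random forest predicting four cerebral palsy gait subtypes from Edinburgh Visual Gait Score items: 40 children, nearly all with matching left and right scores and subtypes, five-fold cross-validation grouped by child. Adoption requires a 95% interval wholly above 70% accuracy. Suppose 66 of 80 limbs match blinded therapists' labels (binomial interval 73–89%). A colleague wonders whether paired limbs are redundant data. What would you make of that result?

Consider what each child contributes. The child walks for assessment, with both legs sharing one nervous system, one walking speed and the same fatigue from stride to stride. In this group, that nearly always produces matching scores and subtypes on both sides. The forest therefore receives essentially the same case twice, and will be right twice or wrong twice.

One risk is that this duplication inflates accuracy, because a model trained on a child's left leg could simply recognise the right. Grouping the folds by child prevents that. Both limbs move into the test fold together, so the child is unseen when classified, and 66 of 80, or 82.5%, remains a fair point estimate.

The interval is a separate matter, and grouped folds do not repair it. The binomial calculation assumes 80 independent trials. With pairs, the effective number is 80 divided by one plus the correlation between limbs in whether the prediction is correct. At 82.5% accuracy, a Wilson interval needs roughly 52 independent observations to clear 70%, so a correlation above about 0.55 overturns the decision. With nearly all children matching on both inputs and labels, the correlation will be close to one and the effective sample close to 40. The result then amounts to about 33 of 40 children, with a Wilson interval of roughly 68–91%, or an exact interval of roughly 67–93%.

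The colleague is therefore right about the precision. The accuracy is promising, but 73–89% is too narrow, and the result does not meet the adoption rule. It should be reported as 82.5% with an interval that treats the child as the independent unit, approximately 68–91%. Since the study is still being planned, the remedy is more children: roughly 100 would give about an 80% chance of clearing the threshold if true accuracy is near 82.5%.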